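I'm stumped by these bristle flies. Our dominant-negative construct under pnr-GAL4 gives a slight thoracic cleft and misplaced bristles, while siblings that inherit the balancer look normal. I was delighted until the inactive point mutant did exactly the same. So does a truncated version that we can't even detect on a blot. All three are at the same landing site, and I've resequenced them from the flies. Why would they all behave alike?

They probably behave alike because they all carry pnr-GAL4. The usual driver, MD237, is an insertion in pannier and a mutant allele of it, and pannier controls both thorax closure and bristle positioning. Heterozygotes can show just this mild phenotype, depending on background and temperature. If the balancer came from the driver stock, your normal siblings lack the driver, so they don't control for it.

Cross pnr-GAL4 to the empty landing-site strain and to UAS-GFP at that site, alongside your three constructs at the same temperature. Include a cross to your ordinary lab stock, and score about 50 flies per genotype blind, keeping the sexes separate. Clefts in all the driver carriers would settle it. If they appear only with the landing-site chromosome, suspect that insertion or its background interacting with pnr, and use another site. Only if all these controls look normal would I pursue a shared tag or retained domain, since a blank blot doesn't completely exclude expression.

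Your dominant negative may still work, but this cross doesn't yet show it. Try ap-GAL4 or eyg-GAL4 for the notum, each with its own driver-only control, and compare against RNAi of the target to learn what phenotype to expect. The result to trust is a difference between the dominant negative and your inactive point mutant.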